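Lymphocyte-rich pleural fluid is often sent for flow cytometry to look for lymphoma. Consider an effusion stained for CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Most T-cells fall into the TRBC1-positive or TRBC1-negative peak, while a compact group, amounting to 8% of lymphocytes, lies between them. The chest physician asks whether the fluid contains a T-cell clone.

Report this group as indeterminate for clonality. Staining for TRBC1 alone commonly creates dim clusters, even in benign samples, so compactness neither proves nor excludes a clone.

To settle the question, restain with TRBC1 and TRBC2 in one tube. Exclude γδ cells and define the population by other markers, since cells selected for their TRBC1 intensity inevitably look uniform. Collect at least 200 gated events, then divide the TRBC2-positive count by the TRBC1-positive count. Provided background T-cells separate cleanly, a ratio below 0.18 or above 5.7 indicates restriction. Confirm these limits with local controls.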